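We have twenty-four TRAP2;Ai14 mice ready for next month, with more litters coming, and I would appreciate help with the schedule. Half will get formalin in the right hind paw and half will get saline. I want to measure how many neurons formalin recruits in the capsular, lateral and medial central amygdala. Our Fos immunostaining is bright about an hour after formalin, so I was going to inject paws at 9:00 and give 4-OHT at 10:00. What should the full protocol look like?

Move the 4-OHT to 14:00. That change matters more than anything else below. Some of your bright Fos comes from gripping the mouse and inserting the needle, and the accompanying CreER would permanently label those cells at 10:00. Even at 11:00, expect raised saline counts. By 14:00 they should be close to background, with formalin labeling still strong.

1. Set aside animals for a pilot, because five hours is a reasonable starting point with only thin evidence behind it. You need five groups: formalin at each of two and five hours, saline at the same delays, and 4-OHT alone. Go with the delay where saline nears the last group and formalin remains well above it. Don't pick by the largest count.
2. Give every mouse five days of habituation. Start single housing three days before labeling and continue until the day after.
3. Inject the paws without general anesthesia, which would itself activate central amygdala cells.
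4. Make the 4-OHT fresh, at 5 mg/mL in saline with 5% DMSO and 5% Tween-80. Inject 50 mg/kg intraperitoneally, or 0.25 mL for a 25 g mouse, timed from that animal's own paw injection. If you switch to oil, test the timing again.
5. After allowing tdTomato to build up, count your three subdivisions at the same rostrocaudal levels in every brain, keeping left and right apart.
6. Measure primary visual cortex too. Provided treatment leaves it unchanged, calculate target cell density divided by visual cortex cell density for each mouse.
7. Check that these normalized values are greater with formalin than with saline. Your sample size is the number of mice, however many sections you cut.

This schedule emphasizes neurons active as sensitization sets in. If you specifically want those confined to the early licking period, you will need a shorter delay and must accept some handling-related cells among them.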